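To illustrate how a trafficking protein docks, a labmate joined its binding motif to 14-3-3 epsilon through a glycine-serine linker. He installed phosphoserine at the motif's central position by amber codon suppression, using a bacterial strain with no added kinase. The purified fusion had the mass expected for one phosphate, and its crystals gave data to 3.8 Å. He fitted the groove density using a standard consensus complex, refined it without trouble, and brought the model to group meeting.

His approach is right for this sample. Linker serines become a concern when co-expressed protein kinase A can phosphorylate one just before the motif's arginines, allowing that segment to bind backwards. One then has to count residues from the folded domain and test both directions. Here the phosphoserine was inserted during translation at a chosen codon, and no kinase was supplied to modify the linker. The bound phosphate therefore belongs to the intended site. He should keep the standard register and direction, check the omit map and geometry, and finish refinement.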